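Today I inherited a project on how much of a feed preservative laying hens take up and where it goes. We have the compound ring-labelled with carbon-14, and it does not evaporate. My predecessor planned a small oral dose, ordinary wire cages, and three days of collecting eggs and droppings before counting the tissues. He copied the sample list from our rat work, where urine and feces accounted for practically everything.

Rats cannot tell me whether hens will oxidize this label to CO₂, even from a ring. Whatever they absorb and exhale would vanish from wire cages, making uptake look too low.

I need sealed, ventilated chambers, with the exhaust drawn through two isopropanol traps and then two 1 N sodium hydroxide traps, all chilled on ice. I'll swap them at 4, 8, 12 and 24 hours, then daily, and include their counts in uptake. Only negligible exhalation in a full-length hen pilot, at this dose and route, would justify wire cages.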